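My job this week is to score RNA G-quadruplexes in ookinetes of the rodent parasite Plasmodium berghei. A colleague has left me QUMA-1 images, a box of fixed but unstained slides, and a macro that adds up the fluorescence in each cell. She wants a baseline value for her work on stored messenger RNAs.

I cannot assume that her macro measures RNA. In fixed P. falciparum, this dye seems to stain DNA substantially, despite its RNA selectivity in human cells. The evidence is slim, but P. berghei is similarly A/T-rich, so these sums could be inflated too. I will permeabilise spare slides, give them buffer, DNase, or RNases A and T1 for an hour at 37°C, and then stain, including DAPI to verify DNA removal. Her baseline of candidate RNA quadruplexes should include only fluorescence that survives DNase and disappears with RNase.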